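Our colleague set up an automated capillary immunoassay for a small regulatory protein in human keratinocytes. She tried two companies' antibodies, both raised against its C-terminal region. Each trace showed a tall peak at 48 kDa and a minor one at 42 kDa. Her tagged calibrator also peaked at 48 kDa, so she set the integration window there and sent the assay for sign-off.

The window is not ready for approval. This instrument still separates SDS-coated proteins and detects them with antibodies, so it inherits the ambiguities of a blot. Two C-terminal reagents may recognise the same unrelated protein, and a tag can shift the calibrator upward by more than it weighs. Together these effects could make the tall peak convincing even if the minor peak is the analyte.

She should first integrate the peaks separately in control cells and cells with an independently confirmed knockdown, at matched protein concentrations. That run should include both existing antibodies and an N-terminal one. Neighbouring capillaries should carry lysates from untagged, tagged and vector-only transfections, detected through the protein itself. If the minor peak is near the noise, cells with more of the transcript will help.

The window belongs around whichever peak shrinks with all three antibodies and agrees with the untagged product. A peak unaffected by strong knockdown is probably off-target. Gel experience provides no dependable offset for capillaries, so she must establish the position on this instrument.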